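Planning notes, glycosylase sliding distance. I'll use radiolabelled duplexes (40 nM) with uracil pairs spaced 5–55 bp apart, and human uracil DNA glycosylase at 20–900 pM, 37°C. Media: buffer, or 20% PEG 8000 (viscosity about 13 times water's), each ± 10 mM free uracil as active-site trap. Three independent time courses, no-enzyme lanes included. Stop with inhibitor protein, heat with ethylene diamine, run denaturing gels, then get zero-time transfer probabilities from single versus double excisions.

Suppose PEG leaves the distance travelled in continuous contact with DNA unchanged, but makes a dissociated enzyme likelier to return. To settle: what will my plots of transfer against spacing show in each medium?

I picture the enzyme just after its first excision. It can stay in contact and reach the second uracil, hop off and return, or escape. Once it escapes, the large DNA excess makes finding the same duplex unlikely, and extrapolating to zero time removes those chance encounters. Free uracil can occupy its exposed active site during a hop, so transfers that survive the trap mainly reflect continuous contact.

Could PEG let it hop back before uracil finds it? At 10 mM, with binding near the diffusion limit, capture takes very roughly 0.1–1 microsecond. The briefest hops evade that in either medium. To stretch the apparent sliding distance, PEG would have to let the enzyme travel substantially farther before capture. But tiny uracil moves through the polymer mesh feeling much less than the thirteenfold bulk viscosity, while the larger enzyme is slowed at least as much. The distance covered before capture should therefore stay similar or shrink. Extra returns might slightly raise transfer at the closest spacing, but shouldn't create a long tail.

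Without trap, I expect transfer to decline gradually with spacing, with the PEG curve higher and persisting farther towards 55 bp. With trap, the buffer and PEG curves should nearly coincide, showing measurable transfer at 5 bp and falling steeply to about zero by roughly 10–20 bp. The gap between untrapped and trapped curves, which represents hopping, will widen in PEG while the inferred sliding distance stays essentially unchanged.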